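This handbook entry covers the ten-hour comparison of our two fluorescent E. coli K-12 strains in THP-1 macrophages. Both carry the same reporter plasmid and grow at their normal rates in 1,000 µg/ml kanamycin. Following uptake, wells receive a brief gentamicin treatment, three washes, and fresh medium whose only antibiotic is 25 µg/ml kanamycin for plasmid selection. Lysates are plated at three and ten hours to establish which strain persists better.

1. Leave the kanamycin in as specified. An aminoglycoside present for hours can enter macrophages and distort a comparison by killing susceptible bacteria unequally. Both reporter strains are unaffected by forty times the working concentration, so the susceptibility behind that problem is absent.
2. Complete all three washes after the gentamicin. Kanamycin resistance does not necessarily protect against gentamicin, which must not linger.
3. Lyse and plate the first wells directly after washing. This gives each strain its own starting value and keeps differences in uptake out of the survival estimate.
4. Plate some medium after washing, partway through and at the end. Kanamycin will not restrain these strains outside the cells, so confirm that free bacteria remain a small fraction of the lysate total.
5. View the monolayer at ten hours, then wash, lyse and plate. Detached macrophages carry bacteria away and can mimic killing.
6. Report the ten-hour count divided by the three-hour count, and compare strains across independent runs. No adjustment for kanamycin is needed.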